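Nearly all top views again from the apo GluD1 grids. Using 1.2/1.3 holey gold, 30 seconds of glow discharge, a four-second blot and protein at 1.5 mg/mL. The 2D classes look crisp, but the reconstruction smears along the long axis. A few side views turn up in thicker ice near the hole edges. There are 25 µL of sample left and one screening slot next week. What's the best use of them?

I would spend the sample on a small detergent screen and keep tilted collection as the fallback. GluD1 is probably orienting at the air-water interface, so more of the same top views will not help.

You have enough for seven 3 µL grids. Make two with fluorinated octyl maltoside at about 0.02%, two with fluorinated Fos-Choline-8 at 0.5 to 1 mM, and one with LMNG at 0.002%. Make the last two without additive, blotting for two and three seconds, since thicker ice already gives you side views. Add surfactants from tenfold stocks just before freezing, blot those grids for three seconds, and leave the glow discharge alone. If the sample already contains detergent, skip the LMNG and favour thicker ice. I would avoid CHAPSO, which usually needs much more concentrated protein.

At screening, take 100 to 200 movies from each promising grid, including hole edges. Use blob picking, because top-view templates will miss side views, and judge by the spread of 2D classes. If nothing improves, use the remaining time at 30 to 40 degrees of tilt, which gold supports handle well.

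Before then, train Topaz on your existing side views, repick and discard some of the excess top views. That costs no sample and may reduce the smearing. Bring an old grid for tilting if you have one.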